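Check the 5′ end before assigning a start by length

When purified respiratory syncytial virus polymerase copies a naked RNA template without UTP, some RNA from a downstream start appears at the length expected for an upstream start. Assigning one band to each start therefore overcounts upstream initiation, by anything up to the whole band.

Still longer products also appear, so the likely explanation is that polymerase passes the first position requiring UTP and stops at the next. Lengths then coincide whenever the stops are as far apart as the starts. Whether trace UTP or misincorporation causes the leak is unknown, and slippage on a single-base run could instead add the extra length.

Whatever the cause, identify the band's 5′ end with the downstream start's γ-32P nucleotide. For a GTP start, use about 10 µCi of γ-32P GTP in 50 µl, with 50 µM cold GTP, 1 mM each of ATP and CTP, and 2 µM template. Omit UTP and skip phosphatase treatment. Run a body-labeled reaction under identical conditions, since lowering GTP could shift start choice. Include a complete reaction to recognize prematurely terminated products, and inactive enzyme to reveal labeling unrelated to synthesis. If both starts use the same nucleotide, try sequencing the band instead.

A long band carrying the downstream label may also contain upstream RNA. To estimate the mixture, first try subtraction, whose accuracy isn't established. Multiply the long-to-short γ signal ratio by the short band's body-label signal, adjust for labeled residues per product, and subtract this from the long band's body-label signal.

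To distinguish read-through from slippage, you can repeat the γ reaction with and without enough chain-terminating 3′-deoxy-UTP to lengthen most of the short band by one nucleotide. Count each band together with its lengthened form. A sharply lower long-to-short ratio supports read-through, so use start and stop spacings to identify suspect bands. An unchanged ratio with both bands lengthened supports slippage, so check 5′ ends even where spacings differ.

The problem is established only for one polymerase and template, in reactions where fidelity may be unusually low. The upstream start is real in infected cells and isn't excluded in vitro. Length still correctly assigns this system's dominant, shortest omission-dependent band to the downstream start. Primer extension avoids omission stops, but slippage between the primer site and the 5′ end could still mislead it, and distant primers miss short transcripts.

Keep the upstream assignment if the long band lacks the downstream γ label at an exposure that would reveal it, judging from the two bands' body-label ratio. Otherwise, report its apparent upstream share only as an upper bound.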